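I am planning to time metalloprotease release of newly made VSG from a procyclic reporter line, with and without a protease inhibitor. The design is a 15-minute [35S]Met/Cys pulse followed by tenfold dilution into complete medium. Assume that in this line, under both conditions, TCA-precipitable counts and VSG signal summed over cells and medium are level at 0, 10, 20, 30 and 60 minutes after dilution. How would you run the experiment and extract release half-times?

Your chase is fine as designed. The case that needs more is a line in which labeled protein continues to mount after dilution. Procyclic Sec23/24 RNAi lines carrying VSG117 do this for about half an hour, which disguises the early disappearance of full-length VSG, and they need cycloheximide from the moment the chase opens. On your assumption, both overall incorporation and total VSG are level from time zero. Nothing is being added to the labeled population, so a fall in the full-length band can be read directly.

1. Rinse the cells and suspend them in Met/Cys-free medium at 10⁸/mL. Give one half the protease inhibitor and the other half its solvent.
2. Allow 15 minutes at 27°C, then carry out your 15-minute pulse at 200 µCi/mL.
3. Mix each suspension with nine volumes of warm complete medium, maintaining the inhibitor or solvent concentration.
4. Remove equal aliquots at once and after 10, 20, 30, 60, 120, 180 and 240 minutes. Put them on ice and centrifuge promptly.
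5. Recover VSG by immunoprecipitation from each cell lysate and its medium, resolve it by SDS-PAGE, and measure the intact and released forms.
6. Check that fragment accumulates in the medium as the intact form leaves the cells, which ties the loss to release.
7. Plot the proportion of intact VSG remaining, fit the curve with the early points included, and read off the time at which half is gone. If the inhibited culture never gets that far, report its half-time as longer than four hours.
8. Repeat with independent cultures to estimate the spread.

A translation blocker would have nothing to correct here, and it might affect the trafficking you are trying to time. Go ahead with dilution alone.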